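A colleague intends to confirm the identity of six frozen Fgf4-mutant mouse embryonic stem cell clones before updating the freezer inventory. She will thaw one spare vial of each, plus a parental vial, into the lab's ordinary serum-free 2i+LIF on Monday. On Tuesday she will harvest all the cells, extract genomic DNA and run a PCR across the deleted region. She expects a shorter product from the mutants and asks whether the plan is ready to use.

The plan is sound, including the medium. The reason to pause over this genotype is that Fgf4-mutant cells have been found at the bench to proliferate much more slowly during long-term culture in serum-free 2i+LIF. Anyone keeping them for weeks would do well to add 10% fetal bovine serum as a workable default, remove it at least a day before experiments, and give controls the same exposure.

These cultures, however, begin on Monday and end on Tuesday. Their DNA comes from cells that were already in the vials, and the length of a PCR product depends on which allele those cells carry. A growth defect that shows itself in prolonged culture cannot change that answer. Adding serum, or matching it in the parent, would contribute nothing to the genotyping.

She can work as follows.

1. Label a coated well for each vial, and record the clone identifier and freezer position.

2. Thaw each vial quickly, dilute the cells in warm medium, spin them down and plate them in ordinary 2i+LIF. Handle the clones separately to avoid mixing them.

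3. The next day, check for attached cells, rinse the wells and harvest them.

4. Extract genomic DNA and use similar amounts in each reaction.

5. Run the PCR with the parental DNA as the intact-allele control and with a reaction containing no template.

6. Separate the products on a gel and compare them with the sizes predicted for the intact and deleted alleles. Repeat any reaction that gives no product before assigning a genotype.

Nothing from these wells will be expanded, so she needs no passage counts or growth projections. She should thaw into the usual serum-free medium and harvest the following day as proposed.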